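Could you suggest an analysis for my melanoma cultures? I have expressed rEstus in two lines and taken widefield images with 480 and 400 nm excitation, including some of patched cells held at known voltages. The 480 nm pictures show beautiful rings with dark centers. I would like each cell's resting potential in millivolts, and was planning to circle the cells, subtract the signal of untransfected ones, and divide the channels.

Trace only the thin rim at 480 nm, and measure both background-subtracted channels on those same pixels, skipping stretches that touch internal spots at 400 nm. Treat your patched cells identically.

Those dark centers can conceal sensor in compartments that glow at 400 nm and ignore membrane voltage. Circling whole cells would lower F480/F400, making each look depolarized by a different amount. Untransfected cells contain no sensor, so subtracting them cannot fix this.

The evidence is qualitative and comes from HEK293T cells, so check whether widening your rims inward lowers the ratio.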